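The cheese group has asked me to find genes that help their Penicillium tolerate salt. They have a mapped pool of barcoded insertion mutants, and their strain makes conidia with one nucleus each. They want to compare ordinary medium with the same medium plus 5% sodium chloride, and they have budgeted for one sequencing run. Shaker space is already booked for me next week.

I should grow the pool on agar and take DNA only from the next generation of conidia. Mycelium from the shaker could waste our run, because its replicate fitness scores may correlate at only about 0.1. Going from spores to spores can bring that to around 0.6, possibly because nuclei end up in separate particles that mix well.

One fresh spore suspension will supply the starting reference, three salt plates, and three plain plates. Once new conidia mature, I will collect and mix them separately for each replicate. Gene fitness is the mean across barcodes of log2(final share / starting share). Poor sporulators will decline on both media, so I will only pursue genes depleted on salt against both the reference and the plain plates.

Those correlations are borrowed from Trichoderma and may not transfer. I will ask for a small pilot to check replicate agreement as well as known salt-sensitive mutants, since positive controls can work amid noise. If 5% salt blocks sporulation, this assay will need a lower dose.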